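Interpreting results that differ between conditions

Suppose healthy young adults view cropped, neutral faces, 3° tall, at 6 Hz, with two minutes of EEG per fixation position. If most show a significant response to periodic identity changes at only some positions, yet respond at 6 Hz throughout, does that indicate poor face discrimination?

No. This is the usual pattern for ordinary observers at 3°, a size that weakens the identity response until it is often missed. The base response almost always remains significant, so it cannot vouch for the identity measurement.

Increase face height to between 6.7°, roughly where detection stops improving, and 12°. If you can repeat only one condition, place fixation just below the nasion. Some misses will remain and need retesting. Draw no conclusion about ability from the small faces, and record again with larger ones.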